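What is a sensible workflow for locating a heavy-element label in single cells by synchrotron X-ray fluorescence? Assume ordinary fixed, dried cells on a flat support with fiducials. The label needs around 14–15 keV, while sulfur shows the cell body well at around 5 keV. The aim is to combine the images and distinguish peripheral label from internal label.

The usual approach is to get the outline and then look for the label, but this assumes that a dried cell cannot change. It can shrink during the 5 keV scan. Peripheral label then moves inward and appears internal against the earlier outline. Fiducials belong to the support, so they cannot undo deformation of the cell.

The remedy is to **measure the label first and the outline last**.

1. Take an optical image of each unexposed cell. Reserve other cells for focusing and dwell tests, particularly at low energy.
2. Select the lowest energy giving a good label peak, such as 14 keV for lead or 15 keV for krypton.
3. Map the label and store complete spectra. When batching, complete every high-energy map before lowering the energy. If native elements already show the outline, omit the second scan.
4. Map sulfur at 5 keV using the briefest adequate dwell, because the cell may contract while you are outlining it.
5. Take another optical image and compare dimensions. Inspect the map for distortion along the slow scan axis.
6. Fit the spectra, register on a fiducial, and compare the outline with zinc or another native signal from the first scan. For discrepancies above about one beam width, reduce the dose or take the boundary from that scan or the original image.
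7. For lead, correct the overlap of Pb Mα (2.35 keV) with S Kα (2.31 keV). Calibrate a scale factor on a sulfur-free standard and subtract the scaled Pb Lα map, only where the maps align. Failing that, use phosphorus.

The shrinkage has no established size or cause, although dose is plausible, and laboratories disagree about seeing it. Order may matter less with cryogenic samples or much lower doses. Map a spare cell twice to find out how yours behave.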